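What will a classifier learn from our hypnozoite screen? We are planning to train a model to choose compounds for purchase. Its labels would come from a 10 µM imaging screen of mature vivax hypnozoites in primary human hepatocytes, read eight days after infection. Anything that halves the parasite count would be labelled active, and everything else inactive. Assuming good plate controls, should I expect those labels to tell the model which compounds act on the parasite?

Best answer: Expect the labels to be unreliable among compounds that hurt the hepatocytes. At such doses hypnozoite counts often climb back up, so a compound that works at 1 µM could be labelled inactive. Toxic doses can also reduce the count and earn a false active label. Good plate controls won't reveal either error, and your model could learn both.

Get a host nuclei count for each well and divide it by the vehicle mean. At about 0.8 or below, use a third label, "unresolved," regardless of the parasite result, and hold that compound out of training.

Retest this group in duplicate at twelve concentrations, starting at 50 µM and diluting threefold. Label a compound active if it reproducibly inhibits, even partly, at concentrations without nuclei loss. The retest may add only a handful of actives, and single wells will miss some toxic compounds.

Negatives that are nontoxic at 10 µM usually stay negative in the day-8 dose response. Train on those, your confirmed hits and the retested compounds you have resolved.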